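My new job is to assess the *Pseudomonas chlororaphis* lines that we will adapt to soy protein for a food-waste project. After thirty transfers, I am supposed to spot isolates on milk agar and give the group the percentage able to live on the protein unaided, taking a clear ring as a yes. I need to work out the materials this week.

A ring shows milk clearing, and I am being asked about self-sufficiency. Those come apart in *P. aeruginosa* PAO1 on casein, where rpoS mutants make normal rings but grow poorly alone. I can't assume our soy lines will do that, or that the PAO1 screen will suit them, so I need a pilot.

I'll make ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG). For PAO1, little or no growth after 24 hours at 37°C points to RpoS loss. I'll use our usual 28°C and patch roughly 90 late ring-formers next to the ancestor and its rpoS knockout.

A few failures will get rpoS sequencing and soy cultures, both alone and at 1:99 with a cooperator, matched for any psdR changes. Some passing isolates will serve as controls.

Should NAG distinguish the knockout from its parent, it joins the routine and failures stay out of my percentage. Should it not, I'll rely on sequencing and solo growth on soy. My first move is to get that knockout.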